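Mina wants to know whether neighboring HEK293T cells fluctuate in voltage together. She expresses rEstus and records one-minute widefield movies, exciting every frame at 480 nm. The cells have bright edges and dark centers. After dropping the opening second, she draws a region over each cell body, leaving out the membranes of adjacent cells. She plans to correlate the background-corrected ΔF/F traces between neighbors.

**1. When do cell-body regions distort readings from this sensor?**

They mislead when F480/F400 is converted to absolute voltage. Internal sensor that is bright at 400 nm swells the denominator and mimics depolarization.

**2. Does that apply to these movies?**

No. Mina excites only at 480 nm, where those compartments contribute little, and no 400 nm signal enters her calculation.

**3. How should she proceed?**

She should keep her regions, calculate (F − F0)/F0 using each cell's baseline F0, and correlate the traces as planned. Neighboring membranes are already excluded.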